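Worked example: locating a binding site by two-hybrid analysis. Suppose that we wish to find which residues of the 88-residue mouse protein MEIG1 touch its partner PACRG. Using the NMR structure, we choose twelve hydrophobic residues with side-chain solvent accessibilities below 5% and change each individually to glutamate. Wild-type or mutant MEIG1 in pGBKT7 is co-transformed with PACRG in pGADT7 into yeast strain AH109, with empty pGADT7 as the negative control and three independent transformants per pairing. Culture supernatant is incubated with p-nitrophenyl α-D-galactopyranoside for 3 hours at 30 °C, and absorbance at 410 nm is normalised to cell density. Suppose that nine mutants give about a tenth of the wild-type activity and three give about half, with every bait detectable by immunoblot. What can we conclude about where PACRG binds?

Let's follow one mutant MEIG1 molecule as it leaves the yeast ribosome. Its Gal4 domain folds, and its 88 MEIG1 residues try to collapse around their hydrophobic core. We chose side chains with under 5% solvent accessibility, so our glutamate is headed for that core. It must bury a charge, take up a proton at an energetic cost, or force the structure open. As a rough estimate, each option costs several kcal/mol, comparable to the entire folding stability of a protein this small.

Our molecule therefore probably spends much of its time unfolded or distorted, perhaps held by chaperones. When it meets PACRG in the nucleus, its binding surface is rarely assembled, wherever that surface lies. Little α-galactosidase is made, and our three-hour incubation faithfully reports the shortfall. The immunoblot cannot reassure us, because a misfolded fusion can persist and give a perfectly good band on a denaturing gel.

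Could these residues nevertheless be contacts? They are barely reachable in free MEIG1, so it would have to open substantially on binding, and we have no evidence that it does. Misfolding needs no such assumption and explains why all twelve substitutions hurt. The three milder mutants may simply sit where the core tolerates disruption better.

We therefore cannot say where PACRG binds. The likeliest reading is that binding needs folded MEIG1 and that we have damaged the fold. To locate the site, we should change exposed residues, especially conserved hydrophobic or aromatic ones, to alanine, and look for a surface cluster that loses binding while substitutions elsewhere are tolerated. We should then confirm that those mutants remain folded at 30 °C, ideally by comparing their HSQC spectra with that of the wild type.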